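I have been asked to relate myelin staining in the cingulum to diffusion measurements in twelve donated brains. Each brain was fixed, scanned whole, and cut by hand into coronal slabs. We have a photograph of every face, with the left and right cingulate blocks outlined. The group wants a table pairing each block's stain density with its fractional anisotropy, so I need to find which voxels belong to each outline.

Above all, I must register every photograph twice, once per 3D hemisphere mask. The fissure opens or closes, and the halves probably slide lengthwise during cutting. One smooth surface could therefore pair my cingulate stains with the wrong voxels.

I'll match grayscale photographs at MRI resolution using modality independent neighborhood descriptors (MIND). Each side gets a rigid search, an affine fit, and in-plane warping at about 32 control points. Then I'll optimize all three displacement components together, since in-plane warping cannot repair wrong depth. Depth shifts can reach about 6.5 mm, so a 3 mm bound is too tight.

I'll combine the fits as T = wT_left + (1 − w)T_right, with w falling smoothly from one to zero across the midline. That weighting is untested, so I'll choose its width for callosal alignment without folding. Blending has only visual support, which means checking independent landmarks before extracting anisotropy.

Finally, the stained sections came from beneath the photographed faces, so I'll refine each linearly against MRI within about 2 mm of depth.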